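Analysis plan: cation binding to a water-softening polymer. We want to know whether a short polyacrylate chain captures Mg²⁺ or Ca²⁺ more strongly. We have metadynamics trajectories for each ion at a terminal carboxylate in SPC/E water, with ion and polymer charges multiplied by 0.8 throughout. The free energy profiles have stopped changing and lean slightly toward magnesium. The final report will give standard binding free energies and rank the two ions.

The ranking will wait until each ion has been calibrated separately. A shared factor of 0.8 can describe Mg²⁺ acceptably while underbinding Ca²⁺, creating a false magnesium preference of roughly 3 kJ/mol at one carboxylate. Convergence cannot reveal this error.

1. We will simulate each ion with acetate, starting at 0.80 for Mg²⁺ and 0.85 for Ca²⁺. Acetate will take the same factor as its ion, and each box will remain neutral. We will bias both ion–carboxyl carbon distance and water coordination, because dehydration is slow.

2. We will calculate ΔG° = −RT ln(Pb/Pu) − RT ln(Vu/1.661 nm³) + RT ln(γion·γsite/γcomplex), using reweighted bound and unbound populations, the accessible unbound volume and activity coefficients.

3. After checking sensitivity to a 0.4 nm bound-state cutoff, we will adjust any factor that misses the experimental acetate range.

4. We will rerun the polymer and credit it with selectivity only if that clearly exceeds acetate's.

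The value 0.85 has limited support, so our own acetate results will decide whether we keep it. Differences of 1–2 kJ/mol will be reported as unresolved.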